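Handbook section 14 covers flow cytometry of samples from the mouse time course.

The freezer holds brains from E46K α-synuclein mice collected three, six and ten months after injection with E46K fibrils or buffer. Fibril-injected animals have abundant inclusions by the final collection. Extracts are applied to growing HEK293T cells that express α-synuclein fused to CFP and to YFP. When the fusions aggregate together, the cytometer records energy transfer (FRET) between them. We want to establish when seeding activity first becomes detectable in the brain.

The natural first choice is a pair of E46K fusions, matching both the fibrils and the mice. That pair may read as blank even with inclusion-rich brain. The proposed reason is that these aggregates grow too slowly to persist in cells that divide daily. Changing from a microscope to a cytometer does nothing to alter that.

1. **Put both E46K and A53T into each full-length fusion.** This choice matters most. E46K is thought to accommodate the seed's fold, and A53T to make aggregation fast enough.

2. **Test the double-mutant pair beside the E46K pair on confirmed ten-month brains.** Support for the double mutant is narrow and comes from imaging, and the explanation is unproven, so verify it on this instrument. Recombinant fibrils are not enough, because they can seed reporters that brain extracts cannot.

3. **Harvest after about four days and gate on single cells expressing both colors.** Set compensation with single-color cells. Multiply the fraction of FRET-positive cells by their mean FRET intensity, which gives aggregate signal per cell analyzed.

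4. **Give each pair its own baseline from buffer-injected brains.** Backgrounds can differ severalfold between reporters. Run the full time course with the pair that best distinguishes confirmed positives from that baseline, using replicate wells because responses vary widely.

5. **Examine negative brains by phosphorylated α-synuclein staining and by blotting for insoluble total α-synuclein.** Aggregates without FRET suggest an unsuitable reporter. An early brain may, however, seed before inclusions or symptoms appear.

6. **Estimate carryover for positive brains, especially the earliest.** Calculate injected mass × fraction of brain per well ÷ well volume. The value must lie well below the detection limit from a fibril titration, or the apparent onset could reflect the original injection.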